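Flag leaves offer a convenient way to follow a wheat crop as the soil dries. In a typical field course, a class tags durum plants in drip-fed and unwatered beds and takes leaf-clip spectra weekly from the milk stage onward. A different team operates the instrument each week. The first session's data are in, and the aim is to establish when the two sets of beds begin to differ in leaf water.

A change of team can imitate a change in hydration if one team presents the top of the blade and the next presents the bottom. With R denoting reflectance, the lower surface tends to have higher R860 and lower R1600, and consequently a wetter value of (R860 − R1600)/(R860 + R1600). Extra water is an unlikely explanation, as the strongest water absorption bands are darker on top. Anatomy or dry matter is more plausible, though unproven.

At every session, therefore, record both surfaces of each sampled leaf under separate labels. Subtract upper from lower for each index, average by bed, and test whether the gap is nonzero and whether watering alters it. Repeat this weekly, because its behavior across growth stages is poorly known.

Draw the time course of any affected index from one surface throughout. Better still, fit the PROSPECT optical model and follow equivalent water thickness, after confirming its expected agreement between surfaces. Weigh and oven-dry spare leaves of known area to check that the apparent divergence is a real loss of water.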